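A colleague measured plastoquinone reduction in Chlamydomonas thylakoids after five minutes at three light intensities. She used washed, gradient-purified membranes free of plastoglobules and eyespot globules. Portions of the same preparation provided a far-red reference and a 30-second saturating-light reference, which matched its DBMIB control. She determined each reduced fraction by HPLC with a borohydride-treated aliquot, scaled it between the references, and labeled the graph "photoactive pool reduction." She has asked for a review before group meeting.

Her analysis is appropriate. Five-minute treatments would deserve caution in intact Chlamydomonas, where sustained light can drive reduction beyond a brief reference even when DBMIB confirms it. The probable cause is slow exchange between photoactive and stored plastoquinone. Her preparation lacks the storage bodies, so there is no such reservoir to draw on during the longer exposure. Treating the responsive pool as fixed is therefore reasonable.

She should keep the calculation 100 × (F − F_ox)/(F_red − F_ox). Here F is the untreated plastoquinol signal divided by the borohydride-treated signal, and F_ox and F_red are that ratio in the far-red and saturating-light references. Taking both references from the same membranes was correct, and the DBMIB match supports her upper endpoint.

For the meeting, she should show the measured fractions and reference values, state the spectrum, intensities and exposure time, and include reference uncertainty in her error bars. The axis label can stay, and she can compare the three intensities as planned.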